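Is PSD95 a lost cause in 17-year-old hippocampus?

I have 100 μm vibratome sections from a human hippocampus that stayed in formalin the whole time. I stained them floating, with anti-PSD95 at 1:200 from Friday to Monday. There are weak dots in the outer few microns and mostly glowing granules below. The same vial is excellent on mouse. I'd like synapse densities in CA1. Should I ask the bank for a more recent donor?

Best answer: Not yet. If those dots are absent without primary, some epitope has probably survived. One weekend's antibody may never reach the interior of tissue that cross-linked, so counting now would miss deep synapses.

Keep 1:200, but do three 72-hour incubations back to back, making up new primary each time and rocking at 4 °C. Then wash and do two rounds of fresh secondary, two hours apiece at room temperature. That often does it, with no retrieval or clearing.

Before any antibody, tackle the glow with 18–24 hours of UV, keeping the sections in PBS. Next come 30 minutes in 0.3% Triton X-100 and a two-hour block with 2% horse serum added.

There's little hard data, especially at your thickness, so also run one-round, two-round and no-primary neighbors. Using matched settings, subtract background and look at intensity versus depth. A U shape suggests incomplete penetration, whereas a steady downhill slope suggests optics. Still nothing inside after three rounds? Try a different PSD95 antibody.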